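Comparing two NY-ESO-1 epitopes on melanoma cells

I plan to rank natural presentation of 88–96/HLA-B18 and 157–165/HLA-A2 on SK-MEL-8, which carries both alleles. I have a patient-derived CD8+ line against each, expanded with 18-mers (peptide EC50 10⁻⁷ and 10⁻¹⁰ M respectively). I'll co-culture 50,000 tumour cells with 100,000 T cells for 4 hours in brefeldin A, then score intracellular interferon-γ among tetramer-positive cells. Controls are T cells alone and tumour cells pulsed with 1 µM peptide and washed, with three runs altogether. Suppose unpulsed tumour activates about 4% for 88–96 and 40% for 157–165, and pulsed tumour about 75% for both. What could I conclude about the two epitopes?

Activation depends on both epitope display and T cell sensitivity, and your 88–96 line needs about 1,000 times more peptide. That could easily explain 4% versus 40%. The 1 µM pulse exceeds both EC50s, so matching responses there conceal the gap. Nor can you simply correct by that factor, because EC50 also reflects peptide binding to each HLA. Ranking would need T cells of comparable sensitivity or, better, quantitative mass spectrometry of eluted peptides.

You can conclude that 157–165 is naturally presented, and 88–96 probably is too if 4% clearly exceeds background. You cannot rank them, since 88–96 could be equally or more abundant.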